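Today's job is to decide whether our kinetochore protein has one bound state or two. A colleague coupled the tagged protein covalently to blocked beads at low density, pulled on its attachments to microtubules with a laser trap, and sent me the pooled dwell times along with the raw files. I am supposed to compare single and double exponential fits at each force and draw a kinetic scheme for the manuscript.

What else could give me a fast component? A second way of breaking would. Some protein may sit on the blocking layer without ever reacting, and load probably pulls it off, leaving a bead that binds once only. Its rupture rate would be the bond's plus the anchor's, and a pooled fit could mistake that for another state.

So I'll restore the bead identities first. Assuming our protein tolerates pulling and rebinds readily, a bead needs at least two loaded events to count as active. I'll tally the single-event beads, keep them among those tested, and withhold their dwell times. They will barely affect the fit if good beads gave dozens of events each, but could matter if recordings were short.

I'll also request beads made without coupling ligand, exposed to the entire fusion protein, and otherwise treated alike. Bare beads wouldn't answer the question. The repeat criterion has only qualitative backing from one actin-binding protein, so I want to see our mocks fail it. Otherwise we need better washes or a higher threshold.

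Only then will I fit, using repeat binders that always release in one step, and check whether both components appear within individual beads.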